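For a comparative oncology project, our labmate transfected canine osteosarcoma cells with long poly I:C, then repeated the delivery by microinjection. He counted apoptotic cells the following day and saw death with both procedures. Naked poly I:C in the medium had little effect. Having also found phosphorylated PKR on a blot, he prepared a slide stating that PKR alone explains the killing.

The blot supports PKR activation, but the word "alone" is untested. Neither delivery procedure excludes endosomal sensing. Even injected HeLa cells need endosomal acidification and the adaptor TRIF to die quickly and completely. By shutting down protein synthesis, PKR removes cFLIP, which otherwise keeps TRIF signalling from unleashing caspase 8. Naked RNA can thus seem inert while supplying an important part of the death signal.

His key missing control is that same naked RNA during PKR activation. He should express gyrase B–PKR in a PKR knockout and compare 10 nM coumermycin, 5 µg/ml poly I:C and the pair, including a kinase-dead fusion. Multiplying the single-treatment surviving fractions gives the expectation for independent action. Lower survival suggests synergy, which TRIF deletion should abolish.

To connect this to injection, he should film single and double PKR and TRIF knockouts beside unedited cells from hour 3 to hour 24, and try a six-hour pretreatment with 20 mM ammonium chloride. Dog cells need not match HeLa, so the slide should leave the sensing route open meanwhile.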